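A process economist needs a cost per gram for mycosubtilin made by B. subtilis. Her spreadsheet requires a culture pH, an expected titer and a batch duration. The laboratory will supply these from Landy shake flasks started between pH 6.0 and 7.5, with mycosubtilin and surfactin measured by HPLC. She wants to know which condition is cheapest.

A hasty estimate could overprice low-pH production severalfold. Cost per gram equals batch cost divided by recovered mass, and that mass depends on pH, buffer and harvest time. Using 100 mM MES only in acidic flasks can divide their mycosubtilin by about six, inflating their cost accordingly.

Therefore, keep the buffer constant with 100 mM MOPS alone, despite slightly greater drift. Assay every 12 hours for 72 hours or longer, because mycosubtilin can decline while surfactin arrives late. The penalty is not established across strains, so check both buffers at one pH.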